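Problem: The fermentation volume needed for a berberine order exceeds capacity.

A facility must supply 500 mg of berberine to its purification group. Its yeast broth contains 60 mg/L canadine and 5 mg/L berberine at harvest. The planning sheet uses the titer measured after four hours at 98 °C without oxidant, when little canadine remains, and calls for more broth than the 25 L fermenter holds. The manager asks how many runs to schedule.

Establish the final titer before booking extra runs, because a four-hour value can greatly overstate the volume required. Canadine is consumed early in the four-electron conversion, while berberine keeps appearing for many hours, probably from partly oxidized intermediates. A day and a half of heating can produce roughly four times as much. The small canadine residue therefore sets no ceiling on further gains.

1. Take representative broth from the production fermenter and confirm its canadine, S0, and berberine, P0, before any heating.

2. Calibrate through 0.99 × S0 + P0 in mg/L, which is about 64 mg/L here.

3. Put capped replicates with uniform air headspace at 98 °C, and analyze them after 0, 4, 12, 24, 36 and 48 hours.

4. From molar canadine S and berberine P, tabulate the fraction consumed, 1 − S/S0, the net yield, (P − P0)/S0, and the balance outstanding, S0 − S − (P − P0). Do not enter that balance as waste while berberine is increasing. To test for the presumed intermediates, see whether late berberine gains outstrip canadine losses.

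5. Accept a titer only when widely spaced samples show no further gain beyond replicate error. Go past 48 hours if necessary.

6. Divide 500 mg by that titer in mg/L to obtain the liters required, then allow for handling losses. Divide by the working volume and round up to get the number of runs.

Do not skip the measurement by assuming a favorable yield. The projected titer is 5 + 59.4 × net yield. A yield of 80% would require about 10 L, whereas a yield of one third would require about 20 L, and either is plausible. The cause of such differences is untested.

Reserve about 36 hours of heating provisionally. Repeat the time course in the vessel that will treat the full batch before promising a delivery date, since its aeration may differ from that of the aliquots.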